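A radiographer might assume that automatic body-size correction improves any dual-energy CT measurement. However, the correction is designed for iodine. Calcium's X-ray signature changes less with size, so the software overadjusts it and reports the wrong concentration.

Neuroscientists can likewise misread a new, faster calcium indicator. Its flashes partly slip between frames and probably accumulate less, so healthy neurons fall short of norms set with its predecessor. In both, a standard is specific to what it was measured on.

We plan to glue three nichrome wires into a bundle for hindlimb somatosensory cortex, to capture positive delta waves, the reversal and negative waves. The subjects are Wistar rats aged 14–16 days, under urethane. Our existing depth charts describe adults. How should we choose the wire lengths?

The available standard describes different subjects, and would predict their behaviour in ours. Like the iodine setting and the old norms, the charts conceal a variable, here synaptic maturity. A wire at their 400 µm reversal would record positive waves.

Pup layers are already about adult thickness, so do not shorten the wires. With middle-layer currents undeveloped, a layer VI generator dominates and the reversal is broad and deep. Start with 200 µm for positive waves, 850 µm for the minimum and 1,500–1,600 µm for negative waves. Before gluing, profile several pups with a linear probe and distant reference, and set the middle wire at the median trough in 0.5–3 Hz power.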